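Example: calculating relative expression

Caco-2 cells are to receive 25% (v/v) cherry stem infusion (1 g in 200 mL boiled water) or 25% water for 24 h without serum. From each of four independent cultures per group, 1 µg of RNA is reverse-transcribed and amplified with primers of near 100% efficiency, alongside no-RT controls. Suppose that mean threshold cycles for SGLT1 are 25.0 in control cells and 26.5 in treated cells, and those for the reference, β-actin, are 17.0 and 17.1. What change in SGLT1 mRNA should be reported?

The β-actin threshold cycles differ by only 0.1 with equal RNA input. Had the infusion altered the reference enough to explain the SGLT1 result, we would see a shift of more than a cycle. A tenth of a cycle is about 7%, within ordinary technical variation, so β-actin is a suitable reference here.

The control ΔCt is 25.0 − 17.0 = 8.0, and the treated ΔCt is 26.5 − 17.1 = 9.4. Thus ΔΔCt is 1.4, and relative expression is 2^(−1.4) = 0.38.

Report that SGLT1 mRNA fell to about 0.38 of control, a decrease of about 62%, with a confidence interval calculated from the individual cultures' ΔCt values.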